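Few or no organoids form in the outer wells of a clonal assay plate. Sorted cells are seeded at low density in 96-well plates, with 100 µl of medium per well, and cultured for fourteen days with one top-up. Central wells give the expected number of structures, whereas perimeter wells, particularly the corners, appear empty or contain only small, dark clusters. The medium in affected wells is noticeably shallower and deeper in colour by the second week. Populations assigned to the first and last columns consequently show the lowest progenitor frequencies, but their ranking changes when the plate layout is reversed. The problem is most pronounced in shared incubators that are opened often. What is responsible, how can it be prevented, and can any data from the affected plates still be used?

Evaporation is responsible. Perimeter wells lose water fastest, concentrating salts and waste until sparse cells die or stall, and frequent door opening worsens this by lowering humidity. The shallow, darker medium and the reversal of rankings both fit.

Use only the inner 60 wells, and fill the outer 36 with 200 µl of sterile PBS or water, replenished as needed. Increase the culture volume to 150 to 200 µl and change half every three or four days. Keep plates at the back of a quiet incubator with a full water tray, ideally inside a vented, humidified box. Distribute every population across rows and columns on each plate. A medium-only plate, checked for volume over fourteen days, will confirm the fix without using sorted cells. If losses persist, add a breathable seal made to limit evaporation or use plates with a moat.

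Inner wells can still be used where volumes held up and controls behaved normally. Exclude the entire perimeter regardless of outcome, check the second ring for the same trend, and recalculate frequencies with confidence intervals, reporting the exclusion. Do not count dried wells as negatives or apply a correction factor. Populations seeded only in the first or last column must be repeated, because their performance cannot be separated from their position.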